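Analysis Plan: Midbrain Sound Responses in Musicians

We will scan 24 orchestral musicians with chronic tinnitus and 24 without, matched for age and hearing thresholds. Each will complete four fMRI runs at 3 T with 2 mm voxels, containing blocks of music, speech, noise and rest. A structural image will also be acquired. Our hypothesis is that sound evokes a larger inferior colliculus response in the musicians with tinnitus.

In a nucleus this small, peak amplitude rests on a handful of voxels, and the mask decides which are eligible. Its influence may differ between groups and so fail to cancel. Because support for this concern is limited, we will measure it directly.

1. Each participant will receive an atlas mask and a manual mask drawn blind to diagnosis.
2. From each, we will extract the top 10% by omnibus F-test, the top 10% by each condition's t-statistic, and all voxels. The F-selected atlas set will be primary, without presuming greater accuracy.
3. Amplitude will equal 100 × mean condition coefficient / mean baseline in the same voxels.
4. Holding participants and model constant, we will report group means, differences and confidence intervals for all six combinations.
5. Our principal check will compare manual-minus-atlas amplitudes between groups within each selection rule.
6. Disagreement will prompt review of mask volume, registration, temporal signal-to-noise and voxel location.

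We will assert an increase only if its direction and approximate size persist across masks, and otherwise label it method-dependent. Even a persistent increase could reflect reduced sound tolerance.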